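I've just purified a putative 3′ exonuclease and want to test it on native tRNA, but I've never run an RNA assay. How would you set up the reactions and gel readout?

I would run a time course and read it on a denaturing gel. Start with 1 µM tRNA and 10, 100 or 1,000 nM enzyme in 50 µL of 20 mM HEPES pH 7.5, 50 mM KCl, 5 mM MgCl2 and 1 mM DTT, using RNase-free reagents.

- Deacylate the tRNA first (100 mM Tris pH 9, 37 °C, 30 minutes), because an attached amino acid can block the enzyme. Precipitate, heat in water at 80 °C for 2 minutes, then add buffer and cool slowly.
- Incubate at the organism's growth temperature. At 0, 5, 15 and 60 minutes, stop 5 µL in an equal volume of 95% formamide with 20 mM EDTA.
- Heat at 90 °C for 2 minutes and load a long, pre-run 10% polyacrylamide, 8 M urea gel, flushing the wells first. Include RNA markers and stain with SYBR Gold.
- Include no-enzyme and EDTA controls and, ideally, an identically purified catalytic mutant to expose contaminating RNases.

Bulk tRNA hides small shifts, so use a purified species or a northern blot to see CCA trimming. A 5′-labelled substrate gives the clearest stepwise ladder. Products usually run lower, but CCA loss can slow a tRNA, as it does Trypanosoma brucei tRNA-Thr. If a band appears just above the substrate, check whether CCA-adding enzyme restores its position before ruling out trimming.

Test an unstructured 5′-fluorescent RNA oligo alongside on a 20% gel. If only that shortens, tRNA structure is probably blocking the enzyme. If neither does, try 1 mM MnCl2, or 10 mM phosphate in case the enzyme is phosphorolytic.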